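Cells creeping out of heart tissue in serum-free medium grip a fibronectin coating. After a protease harvest, later yields can collapse, probably because the enzyme also removes that coating. The tissue looks exhausted although cells still emerge.

In yeast, antibody capture from purified DNA can miss RNA–DNA hybrids at a freshly induced gene while finding them at a continuously active one. The induced hybrids probably fall apart during preparation. In both cases, an apparent biological absence may be the work of handling.

Exercise.

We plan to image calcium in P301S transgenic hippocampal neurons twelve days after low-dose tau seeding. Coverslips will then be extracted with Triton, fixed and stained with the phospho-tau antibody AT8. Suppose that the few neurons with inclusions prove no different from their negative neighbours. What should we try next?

Solution. The negative label is assigned after a harsh treatment, which fragile material may not survive. Inclusions persist like the stable hybrids, whereas diffuse and punctate tau can vanish like the coating. We might be comparing two affected groups and wrongly calling the pathology harmless.

Extraction can conceal widespread seed-induced AT8 staining in these neurons, although laboratories disagree, so test it. A dish can be recoated, but lost tau cannot be replaced. Fix fresh seeded and unseeded cultures in 4% paraformaldehyde before any detergent. If AT8 tells them apart, repeat the recordings and score unextracted cells blind as inclusion-bearing, early-pathology or apparently unaffected. If AT8 is high regardless, score only inclusions, using MC1, pFTAA or extraction. In both cases, record unseeded P301S cultures to learn whether the neighbours function normally.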